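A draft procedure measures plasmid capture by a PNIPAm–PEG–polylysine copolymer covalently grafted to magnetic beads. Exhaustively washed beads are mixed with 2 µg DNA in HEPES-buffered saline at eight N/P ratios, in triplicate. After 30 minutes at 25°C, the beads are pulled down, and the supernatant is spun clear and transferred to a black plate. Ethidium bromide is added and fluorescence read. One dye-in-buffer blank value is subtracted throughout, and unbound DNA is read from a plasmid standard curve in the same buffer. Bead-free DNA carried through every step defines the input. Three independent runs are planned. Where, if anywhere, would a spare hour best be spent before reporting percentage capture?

Low supernatant fluorescence at high N/P will be read as capture, so the main concern is anything else that lowers it. Free polylysine copolymer could condense DNA and exclude ethidium while leaving the plasmid in solution. Here, though, the polymer is covalently grafted and the beads exhaustively washed, and half an hour in mild buffer gives little reason to expect fresh release. Stray beads could absorb or scatter light, but they are removed by both magnet and spin before dye is added. DNA lost to tubes or handling is accounted for by the bead-free input.

PNIPAm collapse could change binding or trap DNA, but 25°C is below its usual transition near 32°C, and hydrophilic partners generally raise that temperature. Some DNA might bind the bead surface instead of the lysines. That would matter for a claim about mechanism, but it still counts as capture by these beads.

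High fluorescence, suggesting little capture, could come from background that rises with bead dose or from bead-bound DNA carried into the plate. The washing and clearing address both. What reaches each well is essentially DNA in the same buffer at every ratio, so a single blank and a matching plasmid curve are appropriate. Ethidium cannot displace DNA from the beads because it never meets them, and the standard curve will show any departure from a linear dye response. Triplicates and three independent runs will reveal pipetting scatter and variation between days.

None of these possibilities is likely enough to justify an added control. The spare hour is not needed here, so run the procedure as drafted and report percentage capture.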